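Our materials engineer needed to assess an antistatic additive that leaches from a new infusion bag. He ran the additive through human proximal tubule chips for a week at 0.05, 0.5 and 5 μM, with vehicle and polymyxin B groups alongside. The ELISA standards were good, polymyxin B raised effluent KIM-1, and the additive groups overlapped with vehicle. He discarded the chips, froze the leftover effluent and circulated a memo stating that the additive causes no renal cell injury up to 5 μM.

The memo should be changed to say that KIM-1 release did not increase at the nominal concentrations and that injury remains undetermined. Cells have to produce this protein and cleave it from their surface, and some injuries do not prompt that response. The signal can be flat a full order of magnitude above a concentration that already kills cells. His positive control establishes only that the chips respond to the kind of damage polymyxin causes. Such misses are documented for few compounds, and the additive may be harmless, but finding out requires new chips.

The essential addition is a direct count of death. He should repeat the whole week with every dose and both controls, sizing the groups from variation between chips. A quick plate test changes both duration and format and may overlook a damaging dose. At the end, he should flow in 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 for 20 minutes at 5 μL/min, then hold the chips at 37 °C for 10 minutes. Three or more random regions per tubule give one viability percentage per chip, calculated as 100 × (nuclei − dead cells) / nuclei.

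He also needs to learn what the cells received, since the additive may stick to the device. That means LC–MS/MS for the additive and its metabolites in inlet medium, effluent and lysates, plus a chip without cells to estimate losses. His frozen effluent could reveal metabolites, which would show uptake, but missing parent compound could be in either the plastic or the cells.

Parallel chips should go to RNA sequencing to look for sublethal changes, with functional assays to test any affected pathway.

If death rises, the additive injured the cells and the marker missed it, although that does not prove harm to patients. If the direct measures are negative and delivery is verified, preferably in several donors, he can write "no detectable injury."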